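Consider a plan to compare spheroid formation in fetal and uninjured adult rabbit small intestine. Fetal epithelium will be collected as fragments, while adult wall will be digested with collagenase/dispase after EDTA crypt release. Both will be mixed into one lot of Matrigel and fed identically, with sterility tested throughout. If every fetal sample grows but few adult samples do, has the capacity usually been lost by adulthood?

Variation between gel lots is the familiar worry, but only one lot is used.

Less obvious is that two kinds of starting material are both embedded immediately. Identical handling is fair only if both tolerate it. Cells that are already proliferating may simply carry on, whereas resting cells may need to anchor and spread first, although this mechanism is only proposed.

Mouse intestine shows such an imbalance. Fetal spheroids need no attachment period, but directly embedded adult wall digests succeed in roughly one animal in three. Should rabbits be similar, which is not established, the comparison would understate adult capacity and present a seeding problem as a developmental loss.

Adult mouse digests nearly always grow when attachment precedes covering, so the rabbit cells must be offered that chance. Reserve half of each adult digest and seed it in liquid medium on set Matrigel. Incubate for one hour at 37°C, aspirate gently, and overlay with more gel, feeding it exactly as the embedded half. Growth in these wells from animals whose embedded cells fail would show that the capacity persists.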